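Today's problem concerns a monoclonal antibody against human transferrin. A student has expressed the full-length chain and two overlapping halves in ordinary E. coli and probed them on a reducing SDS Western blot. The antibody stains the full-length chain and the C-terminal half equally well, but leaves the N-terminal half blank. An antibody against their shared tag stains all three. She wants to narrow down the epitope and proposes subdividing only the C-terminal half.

A band on this kind of blot appears when an antibody recognizes something that survives unfolding, usually a short run of amino acids. Any fragment containing that run should generally stain, provided it reached the membrane.

When would we distrust a blank half? Think of a glycan-reactive antibody tested on folded glycoproteins from mammalian cells. It can miss a large fragment yet bind a domain within it, possibly because the boundaries alter exposure or sugar processing. There we would test every domain, remove each glycosylation site in those that bound, and confirm in the intact protein.

But look at where her proteins came from. Ordinary E. coli does not add N-linked glycans, and the antibody binds the full-length bacterial product perfectly well. It needs no sugar, and denatured chains leave little folding to hide its target. The tag shows that the blank half transferred.

So her proposal is right. She should divide the C-terminal half into overlapping pieces, follow the one that stains, and finish with overlapping peptides. She can put the other half back in the freezer.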